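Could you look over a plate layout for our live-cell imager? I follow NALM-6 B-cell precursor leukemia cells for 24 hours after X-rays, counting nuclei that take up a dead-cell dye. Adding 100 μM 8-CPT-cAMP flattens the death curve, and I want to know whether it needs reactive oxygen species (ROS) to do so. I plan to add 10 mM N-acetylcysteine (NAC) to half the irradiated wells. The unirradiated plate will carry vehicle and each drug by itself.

A death curve sums killing from every cause, so new toxicity looks just like lost protection. In these leukemia cells, NAC and 8-CPT-cAMP are tolerated separately but trigger apoptosis together, apparently independently of ROS scavenging. Expect to lose roughly a third or more without any X-rays. Your single-drug wells would miss this.

Replace NAC with 100 μM ascorbate, which scavenges ROS without that killing. Add the agonist an hour later, and irradiate 45 minutes after that. Put vehicle, agonist, ascorbate and the combination on both plates.

Read the unirradiated combination first. If it kills clearly more than either component, change scavenger, because subtracting that curve cannot rescue the interpretation. Otherwise, calculate each treatment's radiation-specific killing at 24 hours as 1 − (irradiated viability / matched unirradiated viability). Protection is the amount by which the agonist lowers this value.

In parallel wells, use CellROX Green two hours after irradiation to verify that ascorbate lowers ROS. If it does, persistent protection argues against ROS dependence. Weakened protection supports dependence and needs confirming with another compatible scavenger.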